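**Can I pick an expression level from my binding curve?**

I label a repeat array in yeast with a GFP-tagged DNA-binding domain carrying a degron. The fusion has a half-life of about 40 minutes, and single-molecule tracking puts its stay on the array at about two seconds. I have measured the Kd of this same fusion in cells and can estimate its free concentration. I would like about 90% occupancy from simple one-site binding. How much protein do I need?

Set the free concentration to about nine times your measured Kd, since occupancy = C/(C + Kd) then gives 90%.

A degron undermines this equilibrium picture when bound molecules are destroyed about as fast as they dissociate, or faster, because the apparent Kd rises by 1 + kdeg/koff. Your protein leaves within seconds and survives for tens of minutes. With koff near 0.5 per second and kdeg near 0.0003 per second, the correction is below 0.1%. Keep your construct and use the ordinary binding curve.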